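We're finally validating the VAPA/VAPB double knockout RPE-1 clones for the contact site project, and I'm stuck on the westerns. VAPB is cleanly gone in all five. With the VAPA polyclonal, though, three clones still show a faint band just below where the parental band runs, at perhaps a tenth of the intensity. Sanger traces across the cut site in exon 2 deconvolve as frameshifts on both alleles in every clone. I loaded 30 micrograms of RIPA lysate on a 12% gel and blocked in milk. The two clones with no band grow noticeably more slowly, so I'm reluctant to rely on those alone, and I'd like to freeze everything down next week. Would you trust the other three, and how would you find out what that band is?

I wouldn't trust them as nulls yet. The likeliest explanation is a shortened VAPA made by exon skipping or a downstream start, both of which can bypass a frameshift. A cross-reacting protein should appear in all five clones, and the better growth fits residual function, although it could be clonal variation.

The quickest test is to treat one or more of the three with 10 to 20 nM VAPA siRNA targeting outside exon 2, then blot at 72 hours alongside control siRNA and parental cells. If the band fades, it is VAPA. If it persists while parental VAPA drops, it is probably background. Include the two clean clones and expose for longer to check that they really are negative.

Meanwhile, run RT-PCR from exon 1 to a downstream exon and sequence the products. Exon 2 encodes part of the FFAT-binding MSP domain, so a shortened protein could lose that binding yet still anchor and dimerise. If splicing is normal, deep-sequence the genomic amplicon for a small in-frame deletion in a subpopulation, which would call for recloning. Immunoprecipitation and mass spectrometry are the fallback.

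Freeze all five next week regardless. If the band is VAPA, use the two slow clones and check that re-expressing VAPA restores growth.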